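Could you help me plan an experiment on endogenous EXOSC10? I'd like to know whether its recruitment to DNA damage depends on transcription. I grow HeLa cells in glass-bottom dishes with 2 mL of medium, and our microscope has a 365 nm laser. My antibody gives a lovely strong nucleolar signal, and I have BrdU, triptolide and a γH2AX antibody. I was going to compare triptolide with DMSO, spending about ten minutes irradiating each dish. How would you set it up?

The most useful change is to move EXOSC10 out of the nucleoli before you irradiate. That strong signal dominates the image and probably reflects protein that is unavailable to the damage. With DMSO alone, real stripes may look negative, leaving you little from which to measure a decrease.

1. Sensitize overnight with 10 µM BrdU.
2. One hour before irradiation, add 2 µL of 40 µM actinomycin D to each dish in both arms, giving 40 nM. Stagger the additions to match your ten-minute slots, and put the same concentration in any replacement medium.
3. Hold to that dose. It preferentially inhibits RNA polymerase I, whereas recruitment appears to need polymerase II. An hour at 8 µM impairs recruitment, so that dose belongs only in a deliberate inhibition arm.
4. Thirty minutes before irradiation, add 10 µM triptolide to the test dishes and matching DMSO to the controls. Your control is therefore vehicle plus 40 nM actinomycin D.
5. Irradiate, fix 30 minutes later, and stain for EXOSC10 and γH2AX. Keep this time point even if you add earlier ones.
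6. Divide the number of γH2AX stripes containing EXOSC10 by the total number of γH2AX stripes, and multiply by 100. Use 20–30 cells per preparation in three experiments.

Before the main run, confirm in unirradiated cells that nucleoli dim and the nucleoplasm brightens, to a similar extent in both arms. Look at their γH2AX too, since actinomycin D intercalates into DNA and stresses nucleoli. Ethynyl uridine labelling will tell you whether nucleoplasmic transcription continues in your control. Also irradiate one drug-free dish, because the improvement has only been described qualitatively and you should see it for yourself.

You are changing the available protein pool, so stripe brightness and timing may differ from those in untreated cells. If you later measure repair efficiency, RPA or RAD51, leave the pretreatment out.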